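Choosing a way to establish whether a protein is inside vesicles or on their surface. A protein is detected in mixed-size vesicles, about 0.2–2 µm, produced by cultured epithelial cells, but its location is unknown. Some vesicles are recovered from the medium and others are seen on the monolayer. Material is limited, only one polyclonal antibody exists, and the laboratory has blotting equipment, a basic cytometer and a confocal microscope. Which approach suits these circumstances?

Use a protease protection assay read by western blot. It needs only one antibody and works across your size range, much of which a basic cytometer would miss. First confirm that a small aliquot gives a clear band.

1. Clear the medium at 300 g, then pellet at 20,000 g for 30 minutes. Skip the usual 2,000 g spin, which removes large vesicles, and work fresh because freezing causes leaks.
2. Resuspend gently in PBS and split into untreated, proteinase K, and proteinase K plus 1% Triton X-100 samples. Start with 20 µg/mL enzyme for 30 minutes on ice.
3. Stop with 5 mM PMSF for 10 minutes, then heat immediately in sample buffer.
4. Blot for your protein and, if possible, reprobe for an internal control such as ALIX and an external integrin epitope.

Loss with protease alone indicates surface exposure, provided the internal control survives. Loss only with detergent indicates an internal protein, while a smaller protected fragment suggests it spans the membrane. If it survives both, increase the enzyme or digest at 37 °C.

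Check the attached vesicles separately by confocal, since they may be a different population. Compare live staining at 4 °C with fixed, saponin-permeabilized staining, including a nonimmune IgG control. Even dilute detergent can strip large vesicles from fixed cells, so wash gently and compare the same fields before and after. If they vanish, try 0.0015% SDS plus 0.0006% Triton in PBS for 8 minutes at room temperature, checking retention and antibody access in your cells.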